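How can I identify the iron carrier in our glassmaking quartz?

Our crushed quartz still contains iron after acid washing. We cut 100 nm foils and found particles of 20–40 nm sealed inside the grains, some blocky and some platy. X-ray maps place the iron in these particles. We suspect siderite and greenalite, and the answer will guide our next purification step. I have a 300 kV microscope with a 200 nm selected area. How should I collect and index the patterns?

A diffraction pattern comes from everything the electrons cross, and a 30 nm particle fills only about 1% of your selected volume. The rest is quartz, which even a nanobeam must pass through. Electrons diffracted by both crystals also produce spots at g(mineral) ± g(quartz), where g is a reciprocal lattice vector, so deleting known quartz spots still leaves a misleading pattern.

The remedy is to irradiate until the quartz turns amorphous, which happens sooner than for either suspected mineral. This comes from experience with chert foils and has no measured dose thresholds, so sacrifice one particle as a test. If it fades as fast as its host, use low-dose nanobeam diffraction on particles spanning the foil.

1. Calibrate on untouched quartz at 4.26 and 3.34 Å. Capture textures now, and measure any iron valence with a defocused probe, because exposure is irreversible and may alter chemistry.
2. Take a reference pattern of the particle.
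3. Expose it and all the quartz in the selected area at normal imaging brightness, checking diffraction periodically. Condense slowly if nothing happens, but avoid full focus.
4. Stop once a diffuse ring near 4 Å replaces the quartz spots and the particle's spots remain sharp. Log flux multiplied by time to guide later exposures.
5. Tilt and record, treating any crystalline quartz that rotates into view. Blank the beam between exposures.
6. Index angles and spacings (d = 1/|g|) for several particles. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å. Edge-on greenalite needs its roughly 23 Å superlattice alongside 7.2 Å, which other layer silicates share, so resolve spots 0.43 nm⁻¹ apart.
7. Compare with the reference at matching tilt. Real spots hold their positions, quartz-related double diffraction disappears, and new magnetite reflections at 2.97 and 2.53 Å suggest decomposition.
8. Check composition by X-ray spectroscopy, taking silicon ratios only from particles that reach both surfaces.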